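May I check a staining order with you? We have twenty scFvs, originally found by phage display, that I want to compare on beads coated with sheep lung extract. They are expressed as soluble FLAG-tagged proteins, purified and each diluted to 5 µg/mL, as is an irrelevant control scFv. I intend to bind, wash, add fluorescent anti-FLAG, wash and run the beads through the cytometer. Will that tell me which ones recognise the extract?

Wash before adding anti-FLAG, just as you planned. Postponing that wash helps with untitred phage supernatants, where high producers leave more nonspecifically stuck particles and free phage probably absorb surplus anti-pVIII. Your samples are purified proteins at one concentration, so there are neither phage nor differences in yield to offset. Leftover scFv would just tie up detection antibody and cost you signal. Stain, wash again, and compare each geometric mean fluorescence with that of the irrelevant scFv. Then confirm the promising ones on lung sections.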